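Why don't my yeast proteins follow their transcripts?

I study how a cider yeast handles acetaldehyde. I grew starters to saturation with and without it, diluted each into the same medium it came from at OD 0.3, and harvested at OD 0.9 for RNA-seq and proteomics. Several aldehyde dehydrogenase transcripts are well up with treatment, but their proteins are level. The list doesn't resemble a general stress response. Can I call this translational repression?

Not yet. Starting OD divided by harvest OD shows that a third of your biomass came from the starters. Untreated yeast makes acetaldehyde too, so the saturated control may have induced those enzymes even more strongly than the treated starter, which can clear its dose. Stable proteins outlast their transcripts, and that inheritance could hide real induction. Neither matching media nor missing stress genes excludes this. Measure the enzymes in each starter, then repeat with starters kept exponential for about eight doublings. If inheritance is responsible, protein ratios should approach transcript ratios.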